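A neuroimmunologist would expect activated-looking microglia to stain strongly for CD11b, a standard identifier of these brain cells. I read that after developmental loss of the actin regulator Arp2/3, some instead turn dim, for unknown reasons, and may escape selection.

I also read about cultures infected with a fluorescent reporter virus. Dying cells lose their glow, even when still attached, and are best found as clusters of stained nuclei. The common pattern is that strongly affected cells become hard to recognise.

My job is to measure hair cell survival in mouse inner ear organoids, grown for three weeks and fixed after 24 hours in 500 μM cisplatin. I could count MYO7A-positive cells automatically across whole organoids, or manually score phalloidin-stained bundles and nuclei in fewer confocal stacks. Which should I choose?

The faster method trusts a marker to outlast an injury, and will subtract any cell in which it doesn't. MYO7A would be my green fluorescence, except that darkness would be read as death, inflating the toxicity.

I know that in neonatal mouse cochlear explants this exposure almost abolishes MYO7A staining in intact hair cells, probably by inhibiting protein synthesis, and that a day's washout nearly restores it. For organoids that's only a suspicion. I'll score bundles above intact nuclei, recording MYO7A separately. The counts should agree in untreated organoids if bundles are reliable there. A MYO7A shortfall after cisplatin that closes with 24 hours of washout would indicate fading.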